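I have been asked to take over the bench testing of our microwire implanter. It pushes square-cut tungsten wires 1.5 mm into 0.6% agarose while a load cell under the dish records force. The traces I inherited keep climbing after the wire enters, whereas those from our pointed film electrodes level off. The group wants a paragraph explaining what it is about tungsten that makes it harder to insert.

Before I blame the metal, I need to see how the gel breaks. A thin point usually opens a straight crack at almost constant force. A square end can make conical cracks and compress the gel ahead, steepening the slope tens of times. Friction could also produce a climb. I will therefore film both devices entering with DiI (2 mg/mL in ethanol), which stains cracks, and record withdrawal, where a substantial pull suggests friction or adhesion. Evidence for wires is preliminary and labs disagree, so my paragraph waits for those checks.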